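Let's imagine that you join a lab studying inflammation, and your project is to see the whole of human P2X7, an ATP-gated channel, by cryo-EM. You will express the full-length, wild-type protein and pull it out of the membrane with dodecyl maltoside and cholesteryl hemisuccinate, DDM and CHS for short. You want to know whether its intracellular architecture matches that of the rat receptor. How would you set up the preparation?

A cryo-EM map is made by averaging many particle images, so you see clearly only what those particles have in common. With rat or mouse P2X7, that includes the intracellular part. With human P2X7 prepared in low CHS, you can get two populations. They look almost the same outside the cell and across the membrane, but only one shows the cytoplasmic cap, C-cys anchor and ballast. Average them, and the very region you came to compare fades. That is the risk in assuming a rodent protocol will serve.

It's tempting to say that CHS holds the domain still by firming up the micelle, but that is a hypothesis. The practical result is solid: extraction in 40 millimolar DDM with about 17 millimolar CHS Tris salt gives human maps that include the domain, both closed and open.

Notice that this is about double the mouse recipe's CHS, and far more than a standard premix provides. So mix your own, roughly two parts DDM to one part CHS by weight, use it at extraction, and carry on with the mouse buffers from there.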